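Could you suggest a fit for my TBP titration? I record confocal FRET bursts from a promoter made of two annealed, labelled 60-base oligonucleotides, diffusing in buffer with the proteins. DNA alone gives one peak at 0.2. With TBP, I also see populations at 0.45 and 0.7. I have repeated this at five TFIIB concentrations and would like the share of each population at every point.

Fixing the 0.45 peak as background would hide any response it has to TFIIB. That treatment belongs to density that appears only when protein meets DNA on an origami carrier and persists across conditions. Your promoter is simply two annealed oligonucleotides, so there is no carrier to cause it.

Go ahead with three Gaussians, leaving all areas free. Divide each area by their sum, check the residuals and plot the shares against TFIIB concentration. As usual, consider dye effects and fast exchange before giving the middle population a structure.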